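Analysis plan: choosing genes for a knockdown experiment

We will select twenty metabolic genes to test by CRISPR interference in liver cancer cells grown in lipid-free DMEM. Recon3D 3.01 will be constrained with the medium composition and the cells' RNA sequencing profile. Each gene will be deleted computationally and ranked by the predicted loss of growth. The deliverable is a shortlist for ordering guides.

The ranking requires a baseline that grows on the stated medium alone. The default model draws triglyceride from a sink, which can make lipid synthesis genes look dispensable. With sinks and demands closed, it cannot make its generic acyl groups and has no growth to lose. We will therefore repair it before any deletion.

All sinks and demands will be closed, and uptake will be confined to medium components and oxygen. We will add 1 stearoyl-CoA + 1 palmitoyl-CoA + 1 oleoyl-CoA + 1 octadecadienoyl-CoA ↔ 4 Rtotal-CoA, plus reversible conversions among the Rtotal, Rtotal2 and Rtotal3 forms. The baseline must synthesise each donor, including the chosen octadecadienoyl isomer, grow on the medium, and produce no ATP or carbon without uptake.

Expression limits will be applied only afterwards. If growth then vanishes, we will inspect SPTLC3 first, since a zero value blocks SERPT even in the repaired model. Hits in donor synthesis will be marked as depending on our assumed acyl mix. We will rank deletions against the repaired, growing baseline and order guides for the top twenty.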